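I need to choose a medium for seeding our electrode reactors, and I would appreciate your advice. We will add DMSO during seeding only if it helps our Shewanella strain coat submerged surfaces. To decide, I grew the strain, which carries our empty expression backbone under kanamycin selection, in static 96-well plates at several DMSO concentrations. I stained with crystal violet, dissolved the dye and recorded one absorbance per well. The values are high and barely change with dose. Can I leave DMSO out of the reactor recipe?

Hold that decision until you know where the stain was. You care about submerged film, but your numbers also include the collar of cells where medium meets air. An empty backbone can make that ring much heavier. If the submerged film supplied a tenth of the untreated signal, tripling it would lift the total by only 20%. The cause and generality of this vector effect are unknown, so test your own strain.

1. Repeat the dose series using 200 µL cultures in detachable flat-bottom strips. Include the plasmid-free parent without kanamycin to expose any shift from the backbone or selection. Commit now to bottom biofilm as the deciding measure.
2. Stain and dry the wells, then photograph them in profile and from underneath. Rate the ring and bottom individually. This matters most, because solvent destroys the distinction.
3. If rings dominate or differ between strains, deliver 50 µL of 30% acetic acid to each bottom without touching the wall. Cover and leave still for 15 minutes, then move all of it into 50 µL of solvent in a clean plate.
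4. Give the remaining wall stain 15 minutes in 250 µL of solvent, and move 100 µL to the clean plate.
5. Measure both at 590 nm alongside identically handled blanks. Each amount equals (absorbance − blank) × dilution factor × extraction volume, making the multipliers 100 for the bottom and 250 for the ring.
6. Try this untested extraction on spare wells first. It must strip the bottom, preserve the ring and recover as much dye overall as ordinary extraction of parallel wells. If it fails, measure bottom staining from the photographs.
7. Plot bottom, ring and total against dose for both strains.

If the bottom film increases in your reactor strain, try the lowest effective dose on your electrode material. If it stays flat across consistent replicates, this assay gives you no reason to add DMSO.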